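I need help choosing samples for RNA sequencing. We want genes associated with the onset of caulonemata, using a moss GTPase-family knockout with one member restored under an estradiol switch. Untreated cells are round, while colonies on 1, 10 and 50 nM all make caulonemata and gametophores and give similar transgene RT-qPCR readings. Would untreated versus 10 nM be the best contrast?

That contrast mixes caulonema onset with polarity and gametophore formation. First find neighbouring doses that give filaments without and with caulonemata. Under XVE/LexA, both may be subnanomolar and just a doubling apart.

Thresholds vary by line, so pilot 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM. Add 1 µM, without which your apparent plateau is unconfirmed. If transcripts or rescue increase there, explore 1 nM to 1 µM too.

Select the sequencing pair under the microscope. RT-qPCR might not distinguish them, and the wild-type family total could be an unreachable expression target.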